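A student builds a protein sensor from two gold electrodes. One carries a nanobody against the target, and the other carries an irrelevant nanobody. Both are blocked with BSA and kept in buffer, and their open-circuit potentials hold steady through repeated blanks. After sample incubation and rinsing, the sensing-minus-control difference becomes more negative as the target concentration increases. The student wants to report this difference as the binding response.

**What have the blanks left untested?**

They have not tested contact with protein. Even a BSA-blocked control can rise in potential after meeting proteins that wash off. Subtracting that rise inflates a negative response, and real binding may contribute only around ten millivolts.

**How should the student find and correct this error?**

The student should plot each electrode separately and challenge spare controls with every target concentration and target-free matrix. If they move beyond blank variability, all electrodes should spend the night at 4 °C in 10 nM lysozyme in 1× PBS. A 1× PBS rinse and 15 minutes in blank sample buffer at room temperature follow. The baseline is then taken after rinsing into 0.001× PBS. Each sample gets 15 minutes at physiological ionic strength and the same rinse and reading.

**What would show that the treatment worked?**

Protein-exposed controls should stay within blank variability, while sensing electrodes respond to target but not unrelated proteins. These checks matter because the evidence is narrow and the mechanism is unknown.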